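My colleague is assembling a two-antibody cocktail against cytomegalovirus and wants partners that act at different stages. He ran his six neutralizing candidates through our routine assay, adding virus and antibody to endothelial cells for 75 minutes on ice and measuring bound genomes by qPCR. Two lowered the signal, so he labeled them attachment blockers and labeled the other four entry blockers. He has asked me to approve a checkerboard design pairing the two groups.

Signals like his arise largely from virions tethered to heparan sulfate, and may miss the firmer receptor binding that develops at 37°C. His two positive calls stand, but any of the other four could also inhibit attachment, even enough to halve the particles retained by warm cells. His pairs might therefore act at the same stage.

Before approving the design, I would reclassify the panel. He should incubate virus with each antibody, buffer or an isotype control for two hours at 37°C, and use each mixture for cold binding, warm binding and infection. The warm assay needs a 20-minute exposure at 37°C, followed by 100 minutes in medium containing that treatment.

Because qPCR cannot reveal penetration, he should image fixed cells using separate capsid and envelope labels. For each antibody, he needs total particles per cell and the fraction of capsids without envelope, both relative to control. He can then pair antibodies that mainly lower the first with those that mainly lower the second. The assignments may differ in other cell types.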